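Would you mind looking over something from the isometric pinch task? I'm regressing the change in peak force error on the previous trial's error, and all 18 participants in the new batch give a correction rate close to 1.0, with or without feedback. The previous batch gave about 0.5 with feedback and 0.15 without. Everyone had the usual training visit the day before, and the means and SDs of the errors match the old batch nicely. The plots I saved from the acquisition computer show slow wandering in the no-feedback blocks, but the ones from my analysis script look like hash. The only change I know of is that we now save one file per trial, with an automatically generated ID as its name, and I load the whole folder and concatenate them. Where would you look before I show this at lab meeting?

I'd look at the trial order first, because your script is almost certainly shuffling it. The folder listing is probably sorted by those generated IDs, which needn't have anything to do with when the trials happened. Shuffling preserves the mean and SD but turns slow wandering into hash, just as you're seeing.

It also explains the 1.0. The slope of the change in error on the previous error is approximately the lag-1 autocorrelation minus one. In shuffled data the autocorrelation is near zero, so the slope is about minus one and everyone appears to correct perfectly, with or without feedback.

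To confirm it, take one participant, print the filenames in the order loaded, and compare that with a trial number or timestamp stored inside the files. Sort on that field and replot a no-feedback block, which should now match the saved acquisition plot point for point. You can also shuffle an old participant's trials and watch their rate go to about 1.0.

If the files contain no order information, look for an acquisition log linking IDs to trials, or use the modification times on the acquisition computer. Save a listing of those times before moving anything, since copying can reset them. Some ID formats also encode the creation time. Check any recovered order against your saved plots. If it can't be recovered, the means and SDs remain usable, but the correction rates don't.

When you rerun, form trial pairs only within a participant and block, and drop pairs that span a missing trial. If condition labels come from a separate list matched by row, check those as well. For future sessions, put the participant, block and zero-padded trial number in each filename, and have the loader check that timestamps increase.

I'd hold back the current rates from lab meeting. The data themselves are very likely fine, and you may well have corrected numbers the same day.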